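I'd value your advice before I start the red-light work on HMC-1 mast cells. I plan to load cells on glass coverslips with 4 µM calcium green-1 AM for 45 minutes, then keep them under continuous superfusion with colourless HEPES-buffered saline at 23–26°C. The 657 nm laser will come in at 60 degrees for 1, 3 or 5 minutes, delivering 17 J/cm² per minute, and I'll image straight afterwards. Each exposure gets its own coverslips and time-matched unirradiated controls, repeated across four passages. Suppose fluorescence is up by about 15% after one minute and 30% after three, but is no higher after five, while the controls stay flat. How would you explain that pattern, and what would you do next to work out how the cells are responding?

Let's follow the light first. We deliver about 280 mW/cm², so could we simply be warming the bath? A couple of millimetres of colourless saline absorbs roughly 0.1% at 657 nm, giving hundredths of a degree per minute even without flow. We would probably need degrees to explain this response, and superfusion carries heat away. Calcium green also barely absorbs this wavelength, and we image after exposure, so direct optical interference is unlikely.

Now we follow the dye. It is cleaved inside the cell, and some leaks out or enters organelles, but our flat time-matched controls argue against meaningful drift. Could the remainder be saturating? With a Kd near 190 nM and resting calcium around 100 nM, we would expect roughly twofold headroom or more. A 30% rise should be well short of that ceiling.

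Finally, calcium entering the cytosol is continually pumped out or returned to stores, so we measure the balance. The likeliest explanation is a real, modest, light-induced calcium rise that levels off by three minutes as the response saturates or clearance catches up.

Next we should find its source by repeating the three-minute exposure in calcium-free saline with EGTA, applied just beforehand, and separately after thapsigargin store depletion, each with matched controls. Loss of the response without external calcium would implicate influx, which we could probe with TRPV and Orai blockers. We can finish runs with ionomycin to confirm dye headroom, and assay histamine in the collected outflow to see whether secretion follows.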